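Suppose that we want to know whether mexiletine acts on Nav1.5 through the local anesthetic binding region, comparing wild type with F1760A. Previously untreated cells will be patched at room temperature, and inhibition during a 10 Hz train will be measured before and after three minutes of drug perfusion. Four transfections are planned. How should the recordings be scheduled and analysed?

Any schedule depends on one mutant speaking for the region. That can fail when a residue known for one drug effect is used to test another. Mexiletine's enhancement of current over 24 hours, for example, survives F1760A and disappears with Y1767A, probably because trafficking channels offer different contacts.

Such a mismatch requires an effect other than the one for which the residue is known. Three minutes of perfusion measures acute block, of which F1760 is the main determinant.

Proceed with F1760A. Alternate the two constructs on each recording day, calculate fractional block within each cell, and compare constructs with cells nested within transfections. Expect weaker block in the mutant.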